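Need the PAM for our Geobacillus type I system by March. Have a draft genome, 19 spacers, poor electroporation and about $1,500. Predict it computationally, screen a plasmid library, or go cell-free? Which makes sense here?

Go cell-free, since poor electroporation would bottleneck a library and 19 spacers will probably give too few matches. Still, spend an afternoon on prediction, adding spacers from Geobacillus strains with the same repeat. Before searching or ordering oligos, trim any terminal block the spacers all share, since it is probably misassigned repeat and can hide the PAM.

Express the Cascade genes and one crRNA in TXTL with a five-base randomized PAM library, following the PAM-DETECT binding assay, which needs no Cas3. A small kit, oligos and outsourced amplicon sequencing should just fit your budget if you amplify the genes yourself. Include a nontargeting control.

The main risk is temperature, so express at 29 °C and also try binding at 50 to 55 °C. If that fails, purify tagged Cascade from E. coli and pull down the same library warm. Confirm the top few PAMs individually.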